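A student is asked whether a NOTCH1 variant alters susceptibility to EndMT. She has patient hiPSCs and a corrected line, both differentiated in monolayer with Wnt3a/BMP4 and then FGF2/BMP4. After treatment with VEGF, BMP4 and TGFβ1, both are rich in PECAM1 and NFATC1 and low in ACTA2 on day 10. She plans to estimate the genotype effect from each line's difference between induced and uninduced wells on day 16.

**1. What must she establish before estimating the genotype effect?**

She must show that each line's controls remain endothelial until day 16. Low ACTA2 at the start cannot establish this. Cells specified with BMP4 and TGFβ1 may become mesenchymal on their own, probably because those factors encourage EndMT. A line that drifts readily would show a small induction response and could be wrongly called resistant. Batches without demonstrated stability should be rederived.

**2. How should she prepare the replacement cultures?**

The essential change is to specify with VEGF alone and continue it in controls. She transfers day-4 progenitors to Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 during the first day. She feeds E6 and VEGF every second day, omitting BMP4, TGFβ1 and FGF2.

On day 10, she keeps reference samples and checks yield by flow cytometry, expecting close to nine in ten cells to express each of GATA4, PECAM1 and NFATC1. Controls then receive the full 100 ng/mL VEGF for six more days, since stability on less is unknown. Induced wells instead receive E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

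**3. When can she trust the comparison?**

Each line must qualify separately, because the evidence is narrow and outcomes and drift timing vary across labs. She stains uninduced wells at intervals and compares both endpoint groups with day 10. Acceptable controls are still cobblestone sheets with PECAM1 and nuclear NFATC1, and have no large gain in COL1A1, POSTN, CDH2 or TWIST1. As a rough guide, one control cell in seven and one induced cell in two will be ACTA2-positive. She can then compare responses across independent differentiations, remembering that overgrowth could also change those fractions.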